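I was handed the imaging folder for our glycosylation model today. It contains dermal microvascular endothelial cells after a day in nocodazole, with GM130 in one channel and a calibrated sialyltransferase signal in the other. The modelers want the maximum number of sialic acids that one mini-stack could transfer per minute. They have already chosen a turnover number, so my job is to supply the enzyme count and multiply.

Ordinarily I would take the mean enzyme count per punctum, but that assumes every punctum is one mini-stack. In endothelial cells, something like half may remain as stable doublets. With equal loading per stack, I would hand over a capacity about 1.5 times too large, and every simulation would inherit it.

So I need lengths. I will deconvolve, draw objects from GM130 with doublets left intact, and score each as n = max(1, round(length/0.6 μm)). A 1.2 μm object therefore adds two to my denominator. For each cell, capacity will be turnover per minute × Σ enzyme molecules / Σ n, with background removed and both sums covering identical objects.

I shouldn't simply divide by 1.5, since reports from different groups are mixed and our doublet fraction could be small. I will measure it, check that doublets hold about twice the enzyme, and request electron microscopy to test both the pairing and the 0.6 μm unit. The modelers will get that fraction too, plus a capacity range from varying the unit and threshold.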